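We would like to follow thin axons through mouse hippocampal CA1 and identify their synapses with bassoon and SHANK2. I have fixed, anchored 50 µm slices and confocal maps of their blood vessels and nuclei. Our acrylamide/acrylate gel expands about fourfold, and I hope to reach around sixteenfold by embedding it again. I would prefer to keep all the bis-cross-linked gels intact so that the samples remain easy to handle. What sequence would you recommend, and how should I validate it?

You can keep every gel, but quench its leftover vinyl groups before casting the next. They come from incompletely reacted bis and cannot be washed away. Direct re-embedding lets them couple the old network to the new one, which is likely to constrain swelling and may distort fine axons.

1. Make the initial gel with roughly 0.075% bis. Denature the slice and let it swell fourfold in water.
2. Prepare 0.2% ammonium persulfate and 0.2% TEMED in pure water, leaving out all monomer. Incubate with mild agitation at 37 °C for 2.5 hours so that radicals consume the vinyl groups.
3. Rinse in water for half an hour at 37 °C and half an hour at room temperature. Carried-over initiator could gel the next solution too soon.
4. Label bassoon and SHANK2, then expand again in water.
5. Embed in neutral acrylamide to hold that size. The ionic monomers would otherwise shrink the sample to around half its width.
6. Quench and rinse this gel under the same conditions, because it has vinyl groups too. Make sure both fluorescent channels survive.
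7. Infiltrate the final swelling mixture, let it polymerize and transfer it to water.

Track vessel landmarks throughout. Total expansion equals the factor retained at final gelation times the subsequent swelling factor. After dividing by that total, bassoon and SHANK2 should sit about 150 nm apart. If samples contract in monomer, improve stabilization. If they barely swell afterward, consider coupled networks, excess cross-linker or bad acrylate, and test the quench before sacrificing strength by cutting bis.

Quenching's own contribution is not well established, and fixation, anchoring and gel composition also matter. Omit it from an adjacent slice, register both slices to their original maps, and judge expansion factor, remaining deformation and axon continuity.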